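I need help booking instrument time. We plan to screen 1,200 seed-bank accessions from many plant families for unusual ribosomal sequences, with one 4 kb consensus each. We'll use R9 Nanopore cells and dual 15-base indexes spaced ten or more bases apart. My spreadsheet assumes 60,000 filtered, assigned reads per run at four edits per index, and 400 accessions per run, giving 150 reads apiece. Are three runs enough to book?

Your schedule rests on a yield that depends on how readily an error-ridden label is accepted. A yield of that kind can be inflated without producing any new data, and part of the increase consists of items credited to the wrong owner. Capacity then looks ample because quality has been spent to obtain it.

Your 60,000 would include reads credited to the wrong accession. Probably as a result of such crossover, consensus error at four edits can average around 2%, where two edits give about 0.2%. Ordinary accessions would look like the unusual ones you are seeking, and you would spend the season following them up.

Widely spaced index pairs and consensus building can't be trusted to prevent this, so redo the spreadsheet with both indexes required at two edits. Provisionally expect a little over a third of the yield, or about 55 reads per accession. That average clears the minimum of 30, but uneven pooling will leave many below it. Reaching 100 or more calls for about six runs of 200 accessions, and I'd reserve a seventh for those that remain under 30 even at three edits.

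The conversion comes from limited evidence, so use the first run as a pilot. Measure its strict yield, and compare consensuses from repeated subsamples of a few deep accessions with independent references. Confirm the remaining bookings once you know the depth beyond which accuracy barely improves.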